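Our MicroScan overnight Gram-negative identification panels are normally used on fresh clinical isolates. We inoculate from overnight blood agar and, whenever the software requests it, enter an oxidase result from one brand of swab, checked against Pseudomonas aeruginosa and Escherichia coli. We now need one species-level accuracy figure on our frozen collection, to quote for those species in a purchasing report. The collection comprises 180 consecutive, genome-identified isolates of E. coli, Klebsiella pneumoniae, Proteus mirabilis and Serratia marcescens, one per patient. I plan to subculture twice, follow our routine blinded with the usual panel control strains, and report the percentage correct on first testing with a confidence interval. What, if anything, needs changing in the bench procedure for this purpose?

The main difference from your normal use is freezing. These panels depend on actively growing organisms expressing their usual biochemistry, and freshly thawed cells can react sluggishly. Two subcultures, ending on overnight blood agar, should restore that condition and give you a chance to see mixed growth. An occasional isolate could have lost a trait permanently, but identification draws on many reactions, and further passages would not restore it anyway.

The oxidase swab deserves thought because a wrong entry can redirect an otherwise correct identification. All four species are oxidase-negative, so the relevant error is a false positive, and a satisfactory E. coli control does not guarantee identical behaviour with, say, pigmented Serratia. However, you are measuring how often your routine gives the right answer, and that swab is part of the routine. Any errors it causes belong in the figure. Changing brands or entering the known negative result would measure a procedure you do not use.

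The remaining risks concern a flattering comparison. Genome identification provides an independent reference, blinding keeps it from influencing readings, and scoring the first test prevents selective repeats. Consecutive isolates, one per patient, avoid hand-picking and repeat sampling, while weighting the species as they occurred in your collection. The pooled figure will describe that mix of four species, which matches the claim you intend. If accuracy were 95%, your 180 isolates would give a 95% confidence interval of roughly 91% to 97%.

Nothing in the bench procedure needs changing for this purpose, so go ahead as planned.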